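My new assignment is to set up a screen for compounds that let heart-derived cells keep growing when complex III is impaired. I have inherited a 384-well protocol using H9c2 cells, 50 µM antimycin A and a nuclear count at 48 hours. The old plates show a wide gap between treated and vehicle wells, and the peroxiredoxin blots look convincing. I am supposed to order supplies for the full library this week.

The natural move is to order in bulk and trust the inherited assay window, but that assumes any antimycin will reproduce it. One lot can halt H9c2 growth while others leave cultures near control density, with much the same hyperoxidation. My window could vanish with the new shipment. Buying more of the old lot would not settle things either, since my hits might merely counter something peculiar to it.

So I need a pilot first. I will save the remaining material and get small amounts of two different lots, at least one from another company. Each pilot run will carry dose series of all three plus vehicle, in the same serum, seeded to leave room for unrestrained growth. I will check respiration at the start and end, score EdU, and work out log2(final nuclei/starting nuclei) lot by lot.

If all three stop growth where they stop respiration, ideally with myxothiazol agreeing, I can order a tested lot and proceed. If cells multiply through a sustained block with any lot, they already tolerate the defect we hope to rescue, and I need a different model before screening.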